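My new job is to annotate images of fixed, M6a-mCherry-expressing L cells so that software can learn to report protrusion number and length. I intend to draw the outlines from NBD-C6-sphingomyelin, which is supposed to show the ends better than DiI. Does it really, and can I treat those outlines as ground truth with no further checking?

Yes, it shows the ends better. NBD-C6-sphingomyelin fills M6a tubules out to their tips, whereas DiI labels them incompletely. It also suits my red tag. That does not establish that it gives accurate counts and lengths, though, and the software will learn whatever omissions I annotate.

I need a short pilot, including a non-tubulating mCherry membrane control with comparable expression and surface delivery. I will photograph the tag in about 5–10 living cells per group, exposing for the finest protrusions. Next come 30–60 minutes in 4% paraformaldehyde and 1–3 hours in 5 µM dye in PBS at room temperature. Then I will revisit those cells and outline each channel without looking at the other.

Dye against tag tells me whether to reject the dye for missing tubules or tips. Live tag against fixed tag reveals losses that both fixed channels would hide. If either group's counts or lengths drop beyond my retracing error and ordinary movement between frames, the training set must be imaged live.

I will annotate from mCherry and admit NBD outlines only if they pass.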